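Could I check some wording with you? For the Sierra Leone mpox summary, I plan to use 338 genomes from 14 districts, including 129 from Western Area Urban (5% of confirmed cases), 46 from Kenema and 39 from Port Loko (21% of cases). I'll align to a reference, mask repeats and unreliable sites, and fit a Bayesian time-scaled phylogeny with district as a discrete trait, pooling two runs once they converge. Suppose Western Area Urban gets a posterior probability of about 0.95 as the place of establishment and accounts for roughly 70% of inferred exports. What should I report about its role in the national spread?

My first concern is uneven sequencing, because a discrete-trait model tends to favour heavily sampled locations as sources. Western Area Urban supplies 38% of the genomes, so could that alone put it at the root? At 5% coverage, its 129 genomes represent roughly 2,600 cases, whereas Port Loko's 39 represent roughly 190. It has about fourteen times Port Loko's cases but only three times its genomes. Proportional sampling would give it more weight, so this imbalance is more likely to understate its role than to manufacture it. To overturn the result, I'd need substantial early transmission elsewhere to have been missed, and nothing here suggests that.

I'd also distinguish establishment from first introduction. The tree locates the ancestor of the sampled viruses, so a brief, unsampled chain elsewhere could precede it without changing where the outbreak took hold.

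I would report: "Phylogeographic analysis supports Western Area Urban as the most likely site of outbreak establishment (posterior probability approximately 0.95) and the principal source of national spread, accounting for roughly 70% of inferred between-district exports. This pattern emerged despite lower sequencing coverage there than in Port Loko (5% versus 21% of confirmed cases)." I'd add the credible interval for the export share.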